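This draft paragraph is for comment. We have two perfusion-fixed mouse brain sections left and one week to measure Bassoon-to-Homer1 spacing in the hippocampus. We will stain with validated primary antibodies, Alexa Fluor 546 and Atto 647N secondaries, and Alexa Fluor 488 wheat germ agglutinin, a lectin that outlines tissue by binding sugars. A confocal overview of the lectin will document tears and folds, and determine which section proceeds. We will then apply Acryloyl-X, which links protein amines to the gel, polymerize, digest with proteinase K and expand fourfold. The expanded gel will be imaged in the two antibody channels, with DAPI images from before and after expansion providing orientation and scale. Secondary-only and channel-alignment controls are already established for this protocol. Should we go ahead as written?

This form of expansion microscopy depends on labels becoming anchored to the gel, dyes surviving polymerization, and digestion softening the tissue enough for even swelling. Fixed mouse brain stained for Bassoon and Homer1 is a standard application, so the question is whether any detail here breaks those conditions.

Dye loss would be the most damaging failure with only two sections. Cyanine dyes such as Alexa Fluor 647 are known to fare badly during polymerization, but Alexa Fluor 546 and Atto 647N both survive well. The secondaries are applied before Acryloyl-X, so their dye-bearing fragments can be retained after digestion.

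The lectin is the less usual ingredient. Its sugar targets will not necessarily be anchored, but the lectin is itself a protein with amines, and its retention is irrelevant because its job ends before gelation. It could bind sugars on antibodies, but the measured epitopes are intracellular and there is no particular reason to expect it to displace the two signals. Any surviving Alexa Fluor 488 should contribute very little under excitation of the antibody channels. The lectin is also compact and fairly resistant to proteases, yet a dilute stain is unlikely to form a network strong enough to restrain the gel.

The overview could in principle bleach the antibodies, but a survey at 488 nm excites Alexa Fluor 546 weakly and Atto 647N hardly at all. DAPI can wash out during processing, but it is routinely reapplied, and matching the positions of nuclei before and after gives a measured tissue expansion factor.

Resolution is also adequate. The two proteins typically lie about 150 nm apart, which becomes roughly 600 nm after expansion and is readily measured by confocal imaging of synapses seen side on. Chromatic offset and nonspecific secondary binding are covered by the established controls. The procedure fits within a week and leaves the second section in reserve.

None of these concerns justifies a change, and confidence in the design is high. The work should go ahead as written.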